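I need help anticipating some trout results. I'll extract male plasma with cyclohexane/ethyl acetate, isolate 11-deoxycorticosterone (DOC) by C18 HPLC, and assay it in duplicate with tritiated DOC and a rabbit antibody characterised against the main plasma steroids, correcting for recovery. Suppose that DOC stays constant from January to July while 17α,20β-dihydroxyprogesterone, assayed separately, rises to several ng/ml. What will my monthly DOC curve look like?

The measured curve will follow true DOC unless something that changes seasonally both reaches the DOC fraction and displaces the tracer. The obvious candidate is 17α,20β-dihydroxyprogesterone, since it rises to several ng/ml and is structurally related. Cortisone is another, particularly if handling stress varies between samplings.

Either steroid must pass two selective steps. Cortisone is considerably more polar than DOC and should elute well ahead on C18. The dihydroxyprogesterone may run closer, but it lacks DOC's 20-ketone and 21-hydroxyl, giving the characterised antibody a good basis for discrimination. As a rough illustration, 5 ng/ml with 5% carryover into the fraction and 1% cross-reactivity would contribute only 2.5 pg/ml of apparent DOC. Adding even 100 pg/ml would require something like complete co-elution together with 2% cross-reactivity. A convincing false rise therefore needs poor separation and appreciable antibody binding together, or DOC near the detection limit, and nothing given suggests these conditions.

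Seasonal changes in plasma lipids could also alter extraction efficiency. However, the recovery correction addresses those losses, and HPLC removes most material that would disturb antibody binding, so any residual effect should be small.

The monthly DOC curve should be essentially flat from January to July, with ordinary scatter between fish and assays. It should not track the separately measured rise in 17α,20β-dihydroxyprogesterone.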